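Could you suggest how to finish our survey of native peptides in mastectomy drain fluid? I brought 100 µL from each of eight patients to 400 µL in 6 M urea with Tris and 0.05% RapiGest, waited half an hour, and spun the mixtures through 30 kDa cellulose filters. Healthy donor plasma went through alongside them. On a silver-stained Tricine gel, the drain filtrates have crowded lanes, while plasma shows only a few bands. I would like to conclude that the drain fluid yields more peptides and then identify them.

Your reading is reasonable, and you can proceed to identification. A nearly empty lane is suspect when the fluid was filtered in urea alone, because that preparation recovers peptides poorly. Your samples all contained 0.05% RapiGest before they reached the membrane, so there is no reason to extract them again. Healthy plasma is also expected to give severalfold fewer peptides than wound fluid.

1. Take 80 µL of each existing filtrate, add 5 µL of 10% formic acid, and desalt on StageTips.
2. Run LC-MS/MS on the undigested material, giving drain fluid and plasma the same number of injections.
3. Search with nonspecific cleavage, allow methionine oxidation and deamidation, and set the false discovery rate to 1%.
4. Compare the numbers of unique peptides, since similar protein totals can conceal quite different peptide yields.

Describe the results as peptides identified under these conditions. If you want to claim that a particular peptide is missing from plasma, replicate both preparation and injection, because even matching lanes can give lists that overlap only partly.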